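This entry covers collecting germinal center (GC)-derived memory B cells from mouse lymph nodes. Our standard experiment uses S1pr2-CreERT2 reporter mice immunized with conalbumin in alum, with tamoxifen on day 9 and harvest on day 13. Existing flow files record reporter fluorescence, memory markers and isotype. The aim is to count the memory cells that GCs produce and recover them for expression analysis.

GC-derived memory cells have divided many times, whereas memory formed directly from activated B cells has usually divided little. S1pr2-CreERT2 labels both throughout the response, so about half of labeled memory may be GC-independent, even with delayed tamoxifen.

1. Use mice carrying S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA and Col1a1-tetO-H2B-mCherry. This matters most, because it adds a record of division. Avoid tdTomato, whose emission overlaps mCherry.
2. Inject 2 mg doxycycline intraperitoneally on day 6, then give 1 g/L in drinking water with 5% sucrose for six days. With synthesis blocked, mCherry halves per division.
3. Gavage tamoxifen on day 9 and harvest within days 12–19. For later output, move all dates together so that dilution still precedes labeling.
4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786 and IgM-PerCP-eFluor 710. Assign viability dye, CD4, CD8, NK1.1 and F4/80 to near-infrared, so one channel removes unwanted cells.
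5. Gate live, dump-negative singlets, then B220⁺, CD38⁺ GL7⁻ and ZsGreen⁺ cells to capture all labeled memory.
6. Draw the mCherry boundary for each mouse between follicular cells (high) and CD38⁻ GL7⁺ CD95⁺ GC cells (low). These provide internal standards, with low meaning at least four divisions.
7. Collect low cells as GC-derived and high cells as GC-independent. Add no isotype gate, which would cost about half the target, and no antigen gate, which can enrich GC-independent cells.
8. Validate the split, because results differ between labs and it may not hold here. Nearly all GC cells should be low, and high memory cells should be almost wholly unswitched. Low memory cells should have more mutations, CD80 and PD-L2.
9. Report the low fraction as predominantly GC-derived, since cells proliferating outside GCs also lose mCherry.

If the cross is unavailable, take reporter-positive IgM⁻ IgD⁻ memory cells and restrict your claims to switched memory.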